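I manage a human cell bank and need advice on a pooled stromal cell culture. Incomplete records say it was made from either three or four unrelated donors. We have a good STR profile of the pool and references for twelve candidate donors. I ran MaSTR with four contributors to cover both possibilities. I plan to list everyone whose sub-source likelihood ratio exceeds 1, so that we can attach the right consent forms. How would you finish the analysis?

Change the statistic before listing anyone. MaSTR's "sub-source" likelihood ratio (LR) is its Simple LR, which combines loci without keeping a candidate in one component. If your pool holds three donors, the fourth component is poorly constrained and probably offers extra chances to fit. Even with excellent DNA, you could end up listing people whose cells were never added.

Use the Overall LR, which may appear as "sub-sub-source". Check that your version defines it as (1/N) × Σᵢ Πₗ LR(i,l). In words, multiply over loci l for each position i, then average over the N positions. Absent candidates should generally fall below or near 1, so a value just above 1 cannot settle a consent record.

Next, compare all twelve candidates at both three and four contributors, in duplicate. Repeats should agree within about tenfold. Flag assignments that change with the count, since assuming too few can exclude real donors.

The evidence for this behaviour is slim and comes from forensic mixtures. Check it with pools of known composition and many simulated non-donors, of whom at most about one in 100 should reach 100.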